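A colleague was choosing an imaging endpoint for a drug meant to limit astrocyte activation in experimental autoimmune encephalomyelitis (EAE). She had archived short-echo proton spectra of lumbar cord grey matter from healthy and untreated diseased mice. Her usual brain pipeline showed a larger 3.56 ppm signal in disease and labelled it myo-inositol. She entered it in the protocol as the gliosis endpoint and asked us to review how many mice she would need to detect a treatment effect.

The endpoint needs correcting before any sample size is calculated. Glycine appears to dominate this peak in mouse lumbar grey matter, so the increase is more plausibly glycine and does not establish gliosis. Her drug could quiet astrocytes without moving it. She should refit the archive with a sequence-matched basis containing both glycine and myo-inositol, accepting Cramér-Rao bounds up to about 15%. If myo-inositol mostly fails, its change is undetermined and cannot support a power calculation. She should size the experiment around a direct glial measure, such as astrocyte staining.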